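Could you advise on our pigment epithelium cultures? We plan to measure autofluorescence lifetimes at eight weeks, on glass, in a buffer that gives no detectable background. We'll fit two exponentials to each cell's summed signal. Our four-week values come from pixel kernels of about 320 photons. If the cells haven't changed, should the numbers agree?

Fluorescent medium is the usual worry, but your clean buffer disposes of it. What catches my eye is that each time point has its own processing. Repeats within a pipeline all inherit its bias, so their agreement can't reveal it. Plankton researchers can get opposite feeding predictions from identical RNA by swapping reference databases, probably because each misses different genes.

Your swap is from kernels to cells, and I'd suspect longer eight-week values that mimic maturation. Pooling can raise mean lifetimes in dim retinal recordings, possibly by capturing the slow tail, and sparse kernels can read short in cultures too.

Findings elsewhere are mixed, with counts and fitting method both relevant, so refit your four-week files by cell and measure the paired offset. Compare ages using a single method. When comparing individual cells, rely on phasor coordinates, as fit components can stay noisy despite pooling.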